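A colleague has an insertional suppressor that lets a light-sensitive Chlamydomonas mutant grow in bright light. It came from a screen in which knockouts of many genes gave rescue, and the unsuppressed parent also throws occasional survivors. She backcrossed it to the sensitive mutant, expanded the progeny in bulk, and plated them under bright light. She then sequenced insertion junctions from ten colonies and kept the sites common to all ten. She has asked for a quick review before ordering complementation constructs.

The sequencing can stand, but the filtering should be redone before anything is ordered. Bright light selects fresh suppressors as readily as the inherited one. A healthy colony can therefore lack the insertion she wants, and that colony alone would erase it from her table.

If one colony in twenty has an independent origin, her rule fails with probability 1 − 0.95^10, or about 40%. Accepting sites in eight or more colonies retains the causal insertion about 99% of the time, while passing roughly 5% of unlinked segregating sites. One in twenty is only a guess, which PCR on more selected progeny can refine. Bulk growth can also multiply a single new mutant, so several exceptions may represent one event.

She should rank sites by colony count and keep the runners-up even if something scores ten. After verifying each absence by PCR, she should cross that colony to a compatible strain carrying the original suppressor and score progeny raised in dim light. Light-sensitive recombinants reveal a second locus, in which case that colony is no evidence against her candidate.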